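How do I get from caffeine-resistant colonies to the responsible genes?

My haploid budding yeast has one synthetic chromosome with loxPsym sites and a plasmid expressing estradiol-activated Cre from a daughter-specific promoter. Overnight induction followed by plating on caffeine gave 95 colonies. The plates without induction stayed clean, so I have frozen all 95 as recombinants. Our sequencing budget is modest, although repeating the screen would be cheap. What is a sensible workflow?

Your freezer box may hold mostly unrearranged strains. Clean control plates tell you that the induction treatment mattered, but they do not sample the background in the induced flask. Recombination kills or slows many cells, while mothers that never express your daughter-specific Cre, and cells with broken Cre, carry on. Why such cells can tolerate stress only after induction is unknown.

As repeating is cheap, the biggest gain will come from selecting for Cre activity and caffeine resistance on the same plate.

1. Build a heritable switch in a background lacking functional URA3 and LEU2. After a single promoter and start codon, place two wild-type loxP sites in opposite orientations. Between them, put URA3 and LEU2 convergently, each missing its start codon. Cre inversion turns Ura+ into Leu+. Wild-type loxP will not recombine with your loxPsym sites.

2. Sample an induction time course for switching and viability, and choose a duration that balances them. Expect a little switching without estradiol, and perhaps only a third of cells switched after a day.

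3. Plate without leucine, at the lowest caffeine concentration that prevents parental colonies. You should get few survivors, strongly enriched for rearrangements.

4. Genotype random survivors anyway, as the switch records only that Cre acted. Use PCR across loxPsym sites, because inversions may be the commonest event. Spend some sequencing on PCR negatives, checking coverage and split reads. If a fraction p is PCR-positive and a fraction q of sequenced negatives is rearranged, the overall estimate is p + (1 − p)q. State the counts and uncertainty.

5. Backcross confirmed strains to wild type, and use PCR tags that distinguish synthetic from native DNA to find regions tracking with resistance. Look for junctions recurring in independent isolates, and recreate them in the parent. Check neighboring transcripts too, because an inversion can suppress an intact gene by detaching its 3′ untranslated region.

Evidence on how common unrearranged survivors are is thin, and caffeine may differ from other stresses. Apply step 4 separately to your frozen set to find out, and label those tubes as candidates meanwhile.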